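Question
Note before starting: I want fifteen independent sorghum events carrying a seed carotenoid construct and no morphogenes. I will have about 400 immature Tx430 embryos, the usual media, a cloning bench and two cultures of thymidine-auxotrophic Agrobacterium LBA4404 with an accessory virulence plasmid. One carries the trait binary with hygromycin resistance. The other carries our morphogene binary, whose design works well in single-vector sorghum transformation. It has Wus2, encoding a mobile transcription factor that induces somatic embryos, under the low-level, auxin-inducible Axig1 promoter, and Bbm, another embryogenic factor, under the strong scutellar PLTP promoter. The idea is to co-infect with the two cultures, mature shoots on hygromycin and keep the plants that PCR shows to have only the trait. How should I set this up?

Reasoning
The desired plant must come from a cell that receives the trait T-DNA, lacks the morphogene T-DNA, and is nevertheless pushed into embryogenesis. The setup depends on whether a neighbouring cell can supply that push.

Several possible obstacles look minor. Tx430 is a readily transformed sorghum, and the accessory plasmid should give good delivery. The auxotrophy only requires thymidine while the bacteria are wanted. Hygromycin will remove shoots lacking the trait, although it cannot distinguish trait-only shoots from those carrying both constructs.

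The morphogene binary is more doubtful. Its success as a single vector shows that it works inside the cell that receives it. There, a little Wus2 cooperates with abundant Bbm. In a mixed infection, the useful cell receives neither gene and depends on protein arriving from next door. Wus2 can move, but it is the weakly expressed factor, while Bbm, as a matter of background knowledge, is not expected to travel usefully. The likely result is that embryos arise preferentially from cells containing the morphogenes, so selection enriches for double transformants. PCR would identify these plants without supplying clean replacements.

Diluting the helper would reduce co-delivery but would not strengthen the signal leaving each helper cell. Segregating the morphogenes later would cost a generation and fail where insertions are linked. Some clean events would probably arise unaided, but fifteen from 400 embryos requires nearly 4% after all losses, which is an uncomfortable gamble.

Strong Wus2 expression addresses both difficulties. It should supply more protein to neighbours, and high levels are known to impair normal regeneration of the expressing cell, which here is an advantage. The necessary promoter is already available.

The decision is to rebuild the helper before using the embryos, placing Wus2 under PLTP and removing Bbm. Co-infect at about nine parts trait culture to one part helper, then select and screen as proposed, counting one event per starting embryo. Confidence is fairly high that this outperforms the existing helper, and moderate that one batch delivers all fifteen.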